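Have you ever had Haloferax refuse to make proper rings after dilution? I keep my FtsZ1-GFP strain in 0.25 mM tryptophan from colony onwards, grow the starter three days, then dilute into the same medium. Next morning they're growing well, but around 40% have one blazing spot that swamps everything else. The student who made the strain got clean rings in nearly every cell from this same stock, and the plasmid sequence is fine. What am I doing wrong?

My best bet is the three-day starter in tryptophan. Even at 0.25 mM, the fusion keeps being made as growth slows, division no longer dilutes it, and the excess can collect in one bright focus, probably an aggregate. Those clumps can persist through overnight regrowth in tryptophan, so a healthy morning culture may still carry the starter's problem, especially after a small dilution.

Streak from the stock onto Hv-Ca without tryptophan, assuming the usual pyrE2 selection, and grow the starter uninduced too. Check the genotype first, since a trpA deletion host needs trpA restored on the plasmid or chromosome to grow this way. Dilute the starter while it is still growing and keep it below about OD600 0.5 for a day. Even an uninduced starter can develop several dim spots per cell if it reaches stationary phase, but these should clear within about 12 hours of regrowth. Then add 0.25 mM tryptophan for three to six hours and image at OD600 0.1 to 0.3. Run your current routine alongside, from the same colony. If only that one gives blazing spots, you have your answer.

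The next possibility is simply too much fusion, since tagged FtsZ1 behaves best as a small fraction of the native protein. Suspect this if you already dilute heavily, because inherited clumps alone should be rare after many doublings. To check, keep a spotty culture in log phase with tryptophan for another day or two. Spots that dwindle were carried over, whereas a steady fraction means new ones are forming. In that case, try 0, 0.05, 0.1 and 0.25 mM and use the lowest dose that shows rings.

Also check the morning OD, as an overnight culture can already be leaving log phase. Setting up 1:100, 1:500 and 1:2,000 dilutions should give you one at the right density. If spots increase while cells sit on the slide, use fresh agarose pads made in 18% salt water and image promptly.

If none of that helps, retransform and screen three or four colonies, and ask for the student's exact timings and ODs. Meanwhile, turn up the display brightness on your existing images until the spots saturate. Autoscaling to one blazing spot can hide perfectly good rings.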